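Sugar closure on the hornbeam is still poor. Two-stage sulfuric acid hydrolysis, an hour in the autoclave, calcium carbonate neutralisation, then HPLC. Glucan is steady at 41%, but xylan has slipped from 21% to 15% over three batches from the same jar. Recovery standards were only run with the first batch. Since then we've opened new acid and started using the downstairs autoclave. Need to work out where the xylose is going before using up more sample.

The xylose is most likely degrading to furfural, and your old recovery factor no longer covers the loss. You can check without using wood:

- The downstairs autoclave may run hotter or cool more slowly. Run recovery standards in 4% acid, old and new, in both autoclaves, ideally with a temperature logger. Expect roughly 85 to 90% xylose recovery after an hour at 121 °C.
- The new acid may be too strong. If losses follow the bottle, titrate it and adjust to 72% by weight.
- If all four recover well, check neutralisation and HPLC calibration. Stop at pH 5 to 6 and inject fresh standards.

Extra furfural in retained hydrolysates would support degradation. Include recovery standards in every load from now on, and repeat batches two and three once recovery is steady.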